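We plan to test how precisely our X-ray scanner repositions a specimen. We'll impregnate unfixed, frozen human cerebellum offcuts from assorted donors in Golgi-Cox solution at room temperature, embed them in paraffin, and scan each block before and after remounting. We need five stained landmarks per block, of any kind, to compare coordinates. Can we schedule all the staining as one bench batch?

Donor variation is the obvious worry, but each block is compared only with itself.

More interesting is the long soak, since unstabilised samples keep reacting and can misrepresent their starting state. The protein partners SpyCatcher and SpyTag, for instance, can apparently keep bonding in storage even after boiling in detergent. Your tissue will indeed digest itself, showing perhaps a quarter of the neurons that a month in ice water would reveal.

For that to mislead you, though, your answer would have to depend on what the tissue originally contained. Both scans come after embedding, so any missing neuron is missing from both, and the remaining cells and stained vessels serve as landmarks. Go ahead with one room-temperature batch.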